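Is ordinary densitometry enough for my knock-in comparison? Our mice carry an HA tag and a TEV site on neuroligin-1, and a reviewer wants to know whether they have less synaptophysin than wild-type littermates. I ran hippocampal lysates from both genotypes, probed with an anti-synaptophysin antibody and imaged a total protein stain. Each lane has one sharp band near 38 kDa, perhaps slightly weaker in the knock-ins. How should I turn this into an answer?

A hasty answer would blame the tag for any weak signal and send you off to do a digestion that cannot help.

That worry applies when the protein being measured carries a tag in one genotype and lacks it in the other. Even a small tag can then smear the band and make a normal amount look low. In that case, you would incubate both genotypes with and without protease and take abundance from the cleaved samples.

Your tag is on neuroligin-1, however, and you are measuring synaptophysin. It is the same untagged protein in every lane, so ordinary densitometry is appropriate.

1. Run a dilution series to confirm that both the antibody signal and the total protein stain respond linearly at your loading. Discard saturated exposures.
2. Make sure that each gel includes both genotypes, preferably in alternating lanes, with samples prepared in the same way.
3. Measure every synaptophysin band with the same box size and background subtraction, ideally without knowing the genotypes.
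4. Divide each value by the total protein signal in its lane. If you used several gels, scale them to a shared reference lysate.
5. Average any repeated lanes so that each mouse contributes one value.
6. Divide the knock-in mean by the wild-type mean, and calculate a 95% confidence interval across mice.

If the whole interval lies below one, report reduced hippocampal synaptophysin, along with the size of the reduction. If it includes one, say that you detected no difference, and give the interval so that the reviewer can see how large a decrease remains possible.

Save the TEV for the day someone asks how much neuroligin-1 these mice have.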